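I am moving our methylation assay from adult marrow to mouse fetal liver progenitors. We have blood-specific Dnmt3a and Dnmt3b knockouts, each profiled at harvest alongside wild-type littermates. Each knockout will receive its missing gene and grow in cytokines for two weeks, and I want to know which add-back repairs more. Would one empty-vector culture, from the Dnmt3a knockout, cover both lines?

No, each genotype needs its own. In marrow cultures, Dnmt3a-null controls hardly shift, whereas cells with functional DNMT3A, including Dnmt3b knockouts and even R878H heterozygotes, partly regain methylation on empty vector. Culture probably drives this by sustaining DNMT3A expression. Borrowing the flat control could therefore flatter your DNMT3B add-back.

Subtract each line's own two-week control from its treated value, then divide by the distance from that control to fresh wild type. Expect less room for rescue in the Dnmt3b line. The marrow evidence is sparse, so check fetal cells with a full-length pilot.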